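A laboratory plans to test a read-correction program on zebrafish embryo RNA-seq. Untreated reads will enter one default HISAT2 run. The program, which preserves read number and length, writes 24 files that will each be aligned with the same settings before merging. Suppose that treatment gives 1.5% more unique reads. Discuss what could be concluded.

Model answer: The obvious concern is that the program flatters itself by discarding or shortening difficult reads, but number and length are preserved.

However, one arm is analysed whole and the other in isolated portions. An algorithm that adapts to what it has already seen is effectively a different instrument in each portion.

HISAT2 adapts by reusing splice sites, and the treated reads get 24 separate collections of them. In human data, such splitting raises unique counts by around 1–2%, probably because undiscovered junctions leave rival placements hidden. For zebrafish this is only a suspicion, but the program could be credited with a gain that it didn't cause.

No benefit has therefore been shown, since aligning in pieces can make multimapped reads appear unique. The laboratory should concatenate the treated files in the original read order and align them in one process. It should also align the untreated reads in 24 pieces. A similar rise in unique reads there, with fewer secondary alignments, would show that splitting is enough to explain the gain.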